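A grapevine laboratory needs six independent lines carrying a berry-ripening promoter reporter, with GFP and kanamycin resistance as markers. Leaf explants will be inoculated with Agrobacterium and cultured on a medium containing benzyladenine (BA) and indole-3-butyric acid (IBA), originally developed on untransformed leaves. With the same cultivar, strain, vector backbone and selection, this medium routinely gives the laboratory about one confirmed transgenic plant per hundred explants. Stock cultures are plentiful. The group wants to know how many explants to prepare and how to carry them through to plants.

A hasty estimate of 600 explants would mistake an average for a guarantee. That number gives six lines on average, but falls short nearly half the time. Preparing about 1,100 gives a better than 95% chance of at least six, provided the usual rate holds and explants respond independently.

The medium can stay as it is. A recipe tested only on untransformed tissue sometimes regenerates freely yet fails to make shoots from infected cells under selection. That situation calls for comparing different auxins at closely spaced doses on inoculated explants. Here, however, the recipe already produces confirmed plants with the same cultivar and selection, so the group should proceed as usual.

1. Cut the customary leaf explants and preculture them on the established BA and IBA medium. Divide them among several infection batches and many plates.
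2. Inoculate and co-cultivate under the laboratory's established conditions.
3. Wash with timentin, then culture on the same medium with the usual timentin and kanamycin concentrations. Transfer every two weeks.
4. Include uninoculated explants with and without kanamycin. The former should be suppressed, and the latter should regenerate.
5. Follow the normal lighting schedule and record which explant produces each GFP-positive shoot. Treat shoots from one explant as one line unless they are shown to differ.
6. Elongate the shoots and root them under selection. The planning rate already includes losses at these stages because it refers to finished plants.
7. Confirm each plant by transgene PCR, a negative vir PCR to check for residual Agrobacterium, and Southern blotting to establish integration and independence.

Report confirmed plants per inoculated explant separately from fluorescent buds. No new hormone screen is needed for this project.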